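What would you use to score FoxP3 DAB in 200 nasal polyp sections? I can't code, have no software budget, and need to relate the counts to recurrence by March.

I'd use QuPath. It's free, reads most whole-slide formats and handles nuclear DAB such as FoxP3 through menus alone.

Scan at 20x with the same settings throughout and put everything in one project under coded names, so you're blind to recurrence. Set the image type to Brightfield H-DAB, check the pixel size and estimate stain vectors on a typical slide. Outline the stroma, leaving out folds, large glands and blood, and keep the epithelium separate if you want it.

Tune Positive cell detection on about ten varied slides. Start with optical density sum for detection, 0.5 µm pixels, a minimum nuclear area of about 10 µm² and a threshold of 0.2 on nuclear DAB mean, then adjust against tonsil and a negative control. Look closely at eosinophils, because incompletely blocked peroxidase can make them count as positive. A point-and-click object classifier can exclude them if needed.

Compare with manual counts in regions from about 20 other slides, then freeze the settings. The Workflow tab turns your steps into a script, which you can run across the project without writing code. Glance over every overlay and export the measurements to a spreadsheet. Allow about a week to learn and two or three to annotate and check, and book the scanner now.

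Choose positive cells per mm² of stroma as your main measure, and report percent positive too, since oedema dilutes density. Use one value per patient and keep it continuous, because hunting for the best cutoff exaggerates the association. The free, menu-driven jamovi does logistic regression if follow-up is uniform, and Cox regression through an add-on module if it varies. Adjust for a few established predictors, such as asthma, eosinophilia and previous surgery, allowing roughly ten recurrences per variable.

If you can't get a scanner, photograph five to ten systematically spaced fields per section with the 40x objective and analyse those in QuPath, calibrated with a stage micrometer.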